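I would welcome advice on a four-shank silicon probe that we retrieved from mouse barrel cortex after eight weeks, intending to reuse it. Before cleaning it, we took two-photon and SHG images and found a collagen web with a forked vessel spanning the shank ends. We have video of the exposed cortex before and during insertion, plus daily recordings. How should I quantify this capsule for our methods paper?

First find out whether it is a capsule, since ordinary pia contains collagen and can leave with the probe. Trace the vessel as viewed from the tips, mirror it, and compare it with a pre-insertion frame marked with the entry points. A match indicates pia, which should not count as fibrosis, though scar may accompany it. This check is little tested and one fork could match by chance, so try neighbouring positions too. Finally, inspect the covered sites' last recordings. Large spikes favour membrane displaced at retrieval, while weak ones leave penetration unconfirmed.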